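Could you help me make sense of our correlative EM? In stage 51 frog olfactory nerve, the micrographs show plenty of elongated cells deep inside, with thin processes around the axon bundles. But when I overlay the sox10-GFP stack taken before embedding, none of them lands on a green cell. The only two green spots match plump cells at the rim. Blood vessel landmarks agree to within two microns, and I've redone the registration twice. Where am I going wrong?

Your registration is probably right, given the matching vessels and rim cells. The deep cells sound like olfactory ensheathing glia, which sox10-GFP can miss in larval Xenopus, even with anti-GFP, labelling only a few round, mostly superficial cells of unknown identity. This may not hold in every line, so stain cryosections from a transgenic sibling for vimentin, GFP and Sox10, with DAPI. Vimentin should reveal the cells wrapping the bundles, though it may also label fibroblasts.

- Deep cells with Sox10 but no GFP mean the transgene misses them. Use either Sox10 or vimentin antibody as your marker.
- If they have Sox10 and GFP, native GFP was too weak or too deep to detect. Image vibratome slices before embedding.
- If they have neither, while rim cells stain, they could still be glia, so use vimentin. To exclude fibroblasts, try sox10 HCR, and check your micrographs, since ensheathing glia lie inside the basal lamina with the axons.

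Add a nuclear dye next time so you can match unlabelled cells too.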